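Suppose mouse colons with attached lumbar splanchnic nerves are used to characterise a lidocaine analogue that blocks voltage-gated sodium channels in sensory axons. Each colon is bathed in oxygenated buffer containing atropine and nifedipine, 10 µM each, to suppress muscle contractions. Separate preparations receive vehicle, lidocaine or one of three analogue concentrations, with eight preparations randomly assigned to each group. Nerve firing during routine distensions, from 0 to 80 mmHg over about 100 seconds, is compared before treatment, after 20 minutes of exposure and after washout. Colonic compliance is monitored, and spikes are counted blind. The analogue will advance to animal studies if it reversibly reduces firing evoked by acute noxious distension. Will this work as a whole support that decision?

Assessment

Your bath already contains two drugs, so the first question is whether they act on the axons as well as the muscle. Atropine can block sodium channels, but substantial block generally takes concentrations far above 10 µM. Nifedipine at 10 µM can touch channels other than L-type calcium channels, although axonal conduction does not depend on its main target. Both are present at baseline, during treatment and in the vehicle group. They might slightly shift the analogue's apparent potency, but could hardly create a reduction that arrives with the analogue and leaves on washout.

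Muscle suppression may also be incomplete. If the analogue relaxed some remaining tone, the wall would stretch differently at a given pressure, and firing could change without any axonal block. With contractions already largely suppressed there is little room for that, and your compliance measurements would reveal a meaningful change.

The slow ramp deserves more thought, because lidocaine-like block builds with activity. Spikes at low pressure could prime the block before you reach the noxious range, flattering the compound compared with a sudden distension. However, at firing rates of several spikes per second, lidocaine-like block approaches its steady level within seconds, so an abrupt distension held for any useful time would engage it too. Your ramp rises at 0.8 mmHg per second and spends about 50 seconds above 40 mmHg, giving a substantial acute noxious stimulus. Its shape might alter the size of the effect, but is unlikely to reverse your decision.

Finally, repeated distension and time in the bath can reduce firing on their own. The vehicle group measures that decline, while recovery after washout separates block from deterioration. Lidocaine shows that the preparation can report reversible inhibition, and eight randomised preparations per group with blind counting are reasonable for detecting an effect worth pursuing.

Yes, I am fairly confident that this work will support the decision on advancing to animal studies. Go ahead as designed.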